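Whenever we define a positive by what positives usually look like, we lose the odd ones, and those remaining seem to vindicate the definition. Take SVAs, pieces of DNA that copy themselves around the genome, sometimes with adjacent sequence attached. Count only attachments that are long and map to one place, and you overlook real ones that are very short or also present in related copies.

Or take proton currents in small, fragile immune cells from mouse tumours. The currents are so weak that leak distorts the voltage at which they change direction. Conventional quality standards would probably disqualify many sound recordings, although sensitivity to pH and a blocker can identify the channel. Both fields need evidence independent of the expected appearance.

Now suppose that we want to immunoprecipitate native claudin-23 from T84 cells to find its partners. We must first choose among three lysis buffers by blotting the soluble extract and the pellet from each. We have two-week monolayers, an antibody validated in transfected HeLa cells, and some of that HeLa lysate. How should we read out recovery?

Once again, our picture of a positive comes from the easiest case, and enforcing it would erase any exception. Molecular mass would do the filtering here, as length and voltage did before. We might reject all three buffers while the protein sat higher in every extract lane.

Those examples share only a logic with ours. Here the target is neither tiny nor necessarily faint, so greater sensitivity won't help. Claudin-23 runs at 32 kDa in transfected HeLa and at approximately 130 kDa in T84, probably because an oligomer survives SDS. Nobody has established how preparation affects that band. So we image intact lanes from 15 to 250 kDa, and for each buffer compare control cells with a knockout or two independent knockdowns. We then calculate recovery from the bands that depletion removes.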